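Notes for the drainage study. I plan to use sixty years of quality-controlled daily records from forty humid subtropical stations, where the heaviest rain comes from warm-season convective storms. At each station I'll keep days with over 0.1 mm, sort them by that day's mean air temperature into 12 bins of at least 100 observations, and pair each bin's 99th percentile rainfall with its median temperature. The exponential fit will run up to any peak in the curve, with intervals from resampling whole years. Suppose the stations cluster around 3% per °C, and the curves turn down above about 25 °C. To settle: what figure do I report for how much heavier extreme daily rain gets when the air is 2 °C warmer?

Compounding 3% over two degrees gives about 6%, but that assumes the temperature on a wet day describes the air that fed the storm. Convective storms cool the surface through cloud shading, evaporating rain and downdrafts. Could that shift the fit enough to matter?

Here it could. A long, heavy storm can lower the daily mean by roughly 2–4 °C, while a brief shower barely moves it. That difference is probably a bin width or more, and it depends on the very quantity I am measuring. The largest storms are moved into cooler bins, leaving the hottest bins with short showers on otherwise sunny days. This tends to flatten the slope and can produce a downturn like the one at 25 °C. Limited moisture on hot days may contribute too.

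Fitting only up to the peak doesn't remove the problem, because the displaced storms land in the bins I fit. Agreement among forty stations doesn't help, since they share the mechanism, and resampling years measures only sampling uncertainty. The bins also mix seasons and storm types, so even a corrected slope would not directly measure the response to a warmer climate.

I'll refit within the warm season using pre-storm temperature and dew point, taken from hourly records or reanalysis. A steeper slope and weaker downturn would support the cooling explanation. I'll also compare with regional climate projections.

Meanwhile, the better starting point is that moisture content rises roughly 6–7% per °C at constant relative humidity, although circulation changes can push local extremes above or below that rate.

I'll describe 3% per °C only as an apparent same-day association and won't size drains on 6%. For 2 °C of warming, I'll report a provisional increase of roughly 14%, labelled as a physically based estimate that these fits have not established.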